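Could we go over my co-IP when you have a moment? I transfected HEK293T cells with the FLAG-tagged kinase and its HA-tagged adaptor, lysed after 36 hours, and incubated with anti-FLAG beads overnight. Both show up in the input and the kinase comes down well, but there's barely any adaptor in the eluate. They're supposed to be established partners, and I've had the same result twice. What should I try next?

My best bet is that the complex is falling apart during lysis, the overnight incubation or the washes, since kinase-adaptor interactions are often transient. I'd repeat it with gentler conditions and a shorter incubation first. These are the causes I'd consider, in order.

1. The conditions are too harsh. Lyse fresh cells in 50 mM Tris pH 7.5, 150 mM NaCl, 0.3% NP-40 and 10% glycerol with protease inhibitors, avoiding SDS and deoxycholate. Keep the lysate concentrated, bind for 1 to 2 hours at 4 °C, and do three quick, cold washes with 0.1% NP-40.

2. Binding needs phosphorylation or a stimulus. Add 1 mM activated orthovanadate, 10 mM NaF and 10 mM beta-glycerophosphate to the lysis and wash buffers. Check whether the original reports stimulated the cells or used a particular isoform or a kinase-dead mutant, which can hold substrates more stably.

3. A tag is in the way. Try the reciprocal IP with anti-HA, and move any tag that sits near a known binding region or membrane-targeting site to the other end.

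4. The adaptor is limiting. Excess free kinase competes for the beads, so if the adaptor input is weak, try a 1:3 ratio of kinase to adaptor plasmid.

For the next run, compare unstimulated and stimulated cells if there is a known stimulus, and include an adaptor-only control to show whether your faint band exceeds bead background. Blot the input, unbound fraction, first wash and eluate. Adaptor persisting in the washes suggests dissociation, though some carryover into the first is normal. Recovering only 1% or so can be a real result, so load 1 to 2% input beside a generous share of the eluate. If the adaptor runs near 25 or 50 kDa, use directly conjugated anti-HA-HRP to avoid antibody chain signals.

If that fails, crosslink PBS-washed cells with 1 mM DSP for 30 minutes at room temperature, quench with 20 mM Tris, and lyse without reducing agent. Proximity labelling with TurboID is a good fallback for a very fleeting interaction.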